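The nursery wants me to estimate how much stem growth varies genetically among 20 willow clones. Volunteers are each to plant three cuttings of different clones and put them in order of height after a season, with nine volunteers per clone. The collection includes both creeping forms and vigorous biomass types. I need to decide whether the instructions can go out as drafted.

A ranking looks the same whether the winner leads by a little or a lot. My clones could easily have a genetic SD beyond twice the residual, where fitting means and then weighting them by precision tends to understate the spread. With nine replicates, the fit might even fail.

That is established for simulated single-environment variety trials, so for willows I would have to simulate my own design. The starting guide is 30 replicates below that ratio and potentially over 100 above it. Tape measures are cheaper, so I will ask for centimeters.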